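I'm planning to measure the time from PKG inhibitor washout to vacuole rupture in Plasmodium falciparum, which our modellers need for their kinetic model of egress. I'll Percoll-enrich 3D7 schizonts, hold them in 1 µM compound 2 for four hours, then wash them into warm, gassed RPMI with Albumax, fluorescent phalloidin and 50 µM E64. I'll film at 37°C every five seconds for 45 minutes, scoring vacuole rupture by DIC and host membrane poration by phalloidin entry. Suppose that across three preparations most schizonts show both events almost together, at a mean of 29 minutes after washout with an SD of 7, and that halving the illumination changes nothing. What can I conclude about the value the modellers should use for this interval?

A mean of 29 minutes with an SD of 7 puts the end of filming more than two standard deviations out, so a roughly symmetrical distribution would lose only about one percent of events. Five-second frames add negligible error. Halving the light changes nothing, which argues against photodamage setting the pace.

Residual compound 2 could delay things, but a few thorough washes should dilute 1 µM below an effective concentration, and clearance from the cells belongs in an interval defined from washout anyway. The four-hour hold lets parasites collect at the block, which suits this measurement.

That leaves E64, present throughout the interval being timed. It is there to stop the host membrane breaking, and vacuole rupture clearly survives it. However, an event that still happens has not necessarily happened on time. At 50 µM, an irreversible inhibitor has tens of minutes to enter and inactivate cysteine proteases. If these speed vacuole breakdown without being essential, a slower route would finish the job and the films would look convincing.

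Could that matter numerically? PKG reactivation, protease discharge and substrate processing could plausibly fit into ten to fifteen minutes. Halving the rate of a ten-minute step would add another ten, far exceeding the frame interval. I have no evidence here that this happens, and results on whether E64 slows these steps differ between laboratories, but all three preparations would share any delay. Nor does simultaneous poration reassure me, because if it follows vacuole rupture within seconds, delaying one delays both.

I would report 29 minutes as the interval in E64, and give the modellers a value measured without it. I would split each of three preparations at washout, film with and without E64, and score vacuole rupture by DIC in both. Five-second frames should catch it before the host cell bursts. I am confident in the present number for treated parasites, but not sure enough that E64 leaves the timing untouched to put it into a model of normal egress.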